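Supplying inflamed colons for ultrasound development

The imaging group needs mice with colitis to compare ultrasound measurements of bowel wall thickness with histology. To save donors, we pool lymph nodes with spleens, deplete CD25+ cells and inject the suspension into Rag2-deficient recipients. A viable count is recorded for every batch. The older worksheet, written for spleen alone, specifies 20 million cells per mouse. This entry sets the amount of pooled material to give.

1. Stain each depleted batch for CD4, CD25, Foxp3 and CD19, and multiply the fractions by the viable dose. Nodes are richer in CD4 cells, so copying the spleen total could deliver far more T cells.
2. Divide 3 million by the CD4+CD25− fraction to obtain the total dose. At 25%, give 12 million cells. This step matters most, because around 6 million conventional CD4 cells can rebuild regulation and prevent colitis when B cells and residual Foxp3+ cells accompany them. Ten million B cells and Foxp3+ cells at about 1% of CD4 cells suffice.
3. Remove B cells if more T cells are required, since converted regulatory cells need them to accumulate.
4. Pilot the pool beside the spleen preparation. These numbers rest on limited evidence and may shift with tissue source or microbiota.
5. Check Foxp3 among blood CD4 cells on days 14 and 28. Higher frequencies than in the spleen group warn of protection.
6. Take histology around day 28, because neither weight gain nor blood staining excludes colitis.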